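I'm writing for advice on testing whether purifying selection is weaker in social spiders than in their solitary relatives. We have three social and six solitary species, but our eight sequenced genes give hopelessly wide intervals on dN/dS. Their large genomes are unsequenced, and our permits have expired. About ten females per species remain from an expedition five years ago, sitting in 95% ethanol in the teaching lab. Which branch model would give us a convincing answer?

No model will make eight genes represent the genome. Your biggest gain is to sequence transcriptomes from those females. Although they were never frozen, such spiders can provide thousands of single-copy genes in common, with BUSCO recovery of roughly nine tenths. Genomic sequencing would spend most of your money outside exons.

Begin with a few, as the failure rate is uncertain, and preserve vouchers. Blot each female, powder her whole over liquid nitrogen, and extract with 900 µl TRIzol and 8 µl glycogen. Select on the overall Bioanalyzer trace, amplify cDNA with a low-input protocol, and sequence Nextera XT libraries with 250 bp paired reads. Assemble in Trinity, collapse with CD-HIT at 90%, predict coding regions, and assign arachnid orthologs using HaMStR at an E-value below 1e-20. Remove prey and microbial transcripts, and check for truncated genes and 3′ bias.

Then build the tree and codon alignments. Compare a single-ratio model against one with separate social and solitary dN/dS, bootstrap over genes, and see whether each independent social lineage shows an increase.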